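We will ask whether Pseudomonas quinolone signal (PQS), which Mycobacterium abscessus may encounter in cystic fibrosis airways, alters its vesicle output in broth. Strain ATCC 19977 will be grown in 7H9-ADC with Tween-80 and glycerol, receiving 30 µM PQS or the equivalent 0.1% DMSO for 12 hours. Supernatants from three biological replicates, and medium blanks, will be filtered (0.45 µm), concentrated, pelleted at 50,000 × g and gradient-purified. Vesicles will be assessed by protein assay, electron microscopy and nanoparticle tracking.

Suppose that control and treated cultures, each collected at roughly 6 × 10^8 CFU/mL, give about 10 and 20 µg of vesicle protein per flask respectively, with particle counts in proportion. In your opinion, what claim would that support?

Vesicle isolation of this kind grew up around Gram-negative cultures, and it assumes that the pelleted protein and particles come from the cells. Your medium contains about 5 g/L albumin plus Tween, and PQS is poorly soluble, so aggregates could masquerade as vesicles. However, they would have to survive filtration, band with vesicles and add about 10 µg of protein with proportional particle counts. That is unlikely, and microscopy and a PQS-containing blank would expose it.

Normalising to CFU also assumes dispersed cells, whereas mycobacteria clump. PQS would have to hide about half the cells from plating to explain your result, which seems unlikely in Tween without visible aggregation. PQS also chelates iron, and iron starvation can stimulate mycobacterial vesicle release, but 30 µM binds only about 10 µM of the roughly 150 µM iron in 7H9.

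With clean blanks and intact vesicles by microscopy, I would claim that 30 µM PQS roughly doubles the vesicle yield of ATCC 19977 at matched viable cell density in this broth. The proportional counts indicate more vesicles with similar protein content per particle. The result would not establish the mechanism, or that the same happens in airways.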